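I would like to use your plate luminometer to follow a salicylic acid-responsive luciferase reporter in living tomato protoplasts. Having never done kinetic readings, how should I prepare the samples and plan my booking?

Start with a pilot on one plate, and book about eight uninterrupted hours for setup, an hour of baseline and six hours of response. Assuming the reporter is firefly luciferase, I would do the following.

1. Transfect in the morning, rest the protoplasts in your usual osmotic buffer, such as WI, and start reading about six hours later, so book into the evening. Resting overnight can let luciferase build up and mask induction. The best interval for your tomato reporter may differ, so include a batch transfected the day before for comparison.
2. Using wide-bore tips, dispense 100 µl containing roughly 20,000 to 50,000 cells per well into a white 96-well plate.
3. Add D-luciferin potassium salt to about 0.5 mM one to two hours before treatment, so that the signal settles. Don't count on this to clear a high overnight background.
4. After the baseline, add pH-adjusted salicylic acid in the same buffer. Try 0, 10, 50 and 200 µM, with matched solvent and four wells each.
5. Read for one second per well every 10 minutes at 22 to 25 °C, without shaking, under a clear seal.

Include untransfected cells for background and a constitutive luciferase with and without salicylic acid to reveal toxicity. Keep those bright wells away from dim ones. Let the plate sit in darkness for five to ten minutes before reading, as chlorophyll gives an afterglow.

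Divide each well by its own baseline, then compare with vehicle. If the signal is still climbing at the end, book overnight next time. When booking, confirm that the reader can stay cool and has not been left at 37 °C.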